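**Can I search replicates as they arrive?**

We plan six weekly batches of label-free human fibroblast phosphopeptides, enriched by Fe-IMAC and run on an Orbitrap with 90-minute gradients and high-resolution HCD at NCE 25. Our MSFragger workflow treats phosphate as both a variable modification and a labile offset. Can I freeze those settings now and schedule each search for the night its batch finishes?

**Best answer**

Before freezing any search, ask whether it spends candidates on a form that barely survives measurement. Such candidates contribute little and probably raise the acceptance threshold. With phosphate this matters around NCE 35, where most of it dissociates and an offsets-only search finds roughly 15% more label-free matches than a hybrid like yours. At that energy you would be locking a shortfall into every batch.

The penalty goes with heavy phosphate loss, however, and you are fragmenting at NCE 25. Under those gentler conditions more phosphate stays attached, and hybrid and fully labile searches perform about equally. So freeze the hybrid workflow, keep the database and phosphate limit the same for all six batches, filter to 1% FDR and schedule the searches as planned.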